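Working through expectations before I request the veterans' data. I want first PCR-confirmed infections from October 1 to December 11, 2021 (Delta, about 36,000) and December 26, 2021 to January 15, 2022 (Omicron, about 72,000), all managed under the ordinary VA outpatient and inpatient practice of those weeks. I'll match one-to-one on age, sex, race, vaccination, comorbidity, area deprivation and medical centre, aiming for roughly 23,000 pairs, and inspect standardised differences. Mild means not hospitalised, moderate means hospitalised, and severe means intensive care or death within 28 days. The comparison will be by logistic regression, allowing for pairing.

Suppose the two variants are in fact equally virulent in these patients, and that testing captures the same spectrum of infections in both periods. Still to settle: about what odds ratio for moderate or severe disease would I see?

With virulence and the spectrum of detected infections held equal, a departure from one has to come from something else that differs between periods. Treatment is a reasonable candidate. The main monoclonal antibodies used against Delta lost most of their activity against Omicron, and sotrovimab was scarce. Paxlovid was authorised only on December 22, so it was available in your Omicron window alone, but supplies were very limited in those weeks.

The size of the effect depends on coverage. As a rough illustration, if antibodies reached patients accounting for 10% of expected Delta admissions and prevented 70% of those, admissions would fall by 7%. If effective treatments reached patients accounting for 3% of expected Omicron admissions and prevented 80%, admissions would fall by about 2%. Together these give an odds ratio near 1.05. For Paxlovid to produce an apparent halving, it would have to reach well over half of the patients otherwise destined for admission, which is implausible that early.

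Immunity could also differ within a matched vaccination category, because boosters, waning, immune escape and undocumented earlier infections all changed between periods. These act in opposing directions, and your restriction to first infections, together with equal virulence in these patients, leaves limited room for a large net effect. I would still distinguish boosted from unboosted patients and request dose dates, along with outpatient treatment records.

You should see an odds ratio of about 1.0, plausibly 0.9–1.1, with treatment perhaps nudging it slightly above one for Omicron versus Delta. If roughly 10–15% of patients have moderate or severe disease, 23,000 pairs would give a 95% interval of about 6% either side. A small residual bias could therefore reach significance, but a result near 0.5 would be very hard to reconcile with your assumptions.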